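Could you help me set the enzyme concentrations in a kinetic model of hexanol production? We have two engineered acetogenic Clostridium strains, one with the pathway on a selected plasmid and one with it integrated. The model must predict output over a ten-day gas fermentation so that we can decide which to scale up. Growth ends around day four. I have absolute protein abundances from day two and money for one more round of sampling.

Spend that round on triplicates taken as each strain's density levels off, with the gas still on. Holding your day-two values constant could flatter the plasmid strain, because its expression can wane under selection while an integrated pathway keeps up. That error would run through six days of predicted production.

Use your existing abundances for early growth and the new ones for entry into stationary phase, keeping culture conditions identical. Treat later values as assumptions. Evidence tying late abundance to output is thin, so check the predictions against final titers and let those settle the scale-up.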